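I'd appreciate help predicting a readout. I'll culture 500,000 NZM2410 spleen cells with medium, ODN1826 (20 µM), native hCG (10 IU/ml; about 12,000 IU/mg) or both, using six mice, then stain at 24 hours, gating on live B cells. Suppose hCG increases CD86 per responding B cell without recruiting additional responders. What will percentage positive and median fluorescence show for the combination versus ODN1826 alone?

The obvious expectation is a similar percentage of CD86-positive cells with a higher median fluorescence, because the same cells respond and each carries more CD86.

That could fail if responders were a minority. The median of all live B cells would then lie among the nonresponders and barely move, however bright the responders became. However, mouse B cells broadly express TLR9, and 20 µM ODN1826 is a very strong stimulus, so well over half should have raised CD86 by 24 hours. The median cell should therefore be a responder. Brighter staining could also carry a few dim responders across your positive gate, but with strong activation most should already be above it, leaving room for only a small increase.

The straightforward prediction holds. Using the same gate and comparing cultures within each of the six mice, expect the combination to give a high, essentially unchanged percentage positive and a higher CD86 median than ODN1826 alone, both across live B cells and within the positive population.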